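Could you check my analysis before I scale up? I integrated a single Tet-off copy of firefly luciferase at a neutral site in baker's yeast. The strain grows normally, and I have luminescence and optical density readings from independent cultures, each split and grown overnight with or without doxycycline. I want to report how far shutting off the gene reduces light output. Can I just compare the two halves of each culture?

Yes, that paired comparison answers your question.

It would be risky if you had replaced the promoter of one of yeast's own genes and wanted to infer that gene's normal role. Losing native regulation can impair such a strain before any drug is added, even when growth and transcript look fine, so its phenotype must be checked against wild type and a native-promoter add-back. Your gene comes from a firefly. Yeast had no native copy or regulation to lose, and the untreated culture is exactly the reference you want.

Here is the plan.

1. Confirm that both halves received the same luciferin concentration and were read after the same delay, within the instrument's linear range.
2. Subtract the blanks and divide luminescence by optical density.
3. Divide the treated value by the untreated value for each culture.
4. Average the log ratios, calculate a confidence interval and convert back.

Report the result as the fraction of light remaining at that dose and time. You need no additional strains.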